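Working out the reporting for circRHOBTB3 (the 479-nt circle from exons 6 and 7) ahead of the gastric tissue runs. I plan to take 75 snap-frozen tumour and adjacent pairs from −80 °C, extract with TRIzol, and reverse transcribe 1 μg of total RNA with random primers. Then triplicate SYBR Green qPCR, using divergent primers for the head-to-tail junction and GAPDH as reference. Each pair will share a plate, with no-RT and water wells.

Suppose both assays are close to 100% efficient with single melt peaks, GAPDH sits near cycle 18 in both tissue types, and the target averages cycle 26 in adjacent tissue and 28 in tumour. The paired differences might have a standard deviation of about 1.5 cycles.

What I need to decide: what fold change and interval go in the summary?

Let's subtract GAPDH first. We get a ΔCt of 8 in adjacent tissue and 10 in tumour, so ΔΔCt is 2 and, with near-perfect efficiency, the ratio is 0.25. The standard error is 1.5 divided by √75, or 0.173 cycles. Multiplying by a t value of 1.99 gives an interval of about 1.65 to 2.35 cycles.

Could we be counting linear RNA with the same junction? Divergent primers would amplify a trans-spliced or rearranged transcript, but it would have to supply much of the signal to explain a fourfold difference. Such transcripts are generally rare, and a tumour-specific rearrangement would raise the tumour signal, working against our result. RNase R on a few samples can document circularity, but we have no reason to alter the estimate.

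GAPDH can rise in tumours, but we would need a two-cycle shift to explain this, and it sits at 18 in both tissues with equal RNA input.

So we report that circRHOBTB3 in tumour was 0.25 times the level in paired adjacent tissue (geometric mean; 95% CI 0.20–0.32; 75 pairs; normalised to GAPDH). Equivalently, it was fourfold lower, with an interval of about 3.1 to 5.1.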